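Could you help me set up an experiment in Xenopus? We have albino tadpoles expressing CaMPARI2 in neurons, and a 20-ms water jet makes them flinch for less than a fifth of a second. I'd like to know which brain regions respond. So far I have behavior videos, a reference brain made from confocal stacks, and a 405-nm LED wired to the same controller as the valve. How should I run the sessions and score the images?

Most people would first try flashing the LED as soon as the flinch ends, hoping to catch calcium before it falls. That tends to give dim labeling that differs from animal to animal. After a brief burst, CaMPARI2 generally converts best when light starts about 500-750 ms after the stimulus. Calcium buildup and the indicator's slow switch into its convertible state are likely reasons, though unproven.

That window comes from zebrafish escapes, and other labs' results are mixed, so establish it in your tadpoles first.

1. Confirm green fluorescence in the cells you care about, and list the lateral line and reticulospinal regions you expect to respond.
2. Pilot onsets of 250, 500, 750 and 1,000 ms after the jet, with about ten tadpoles each, using the settings below. Keep the delay that enriches your listed regions strongly and consistently. This is the most important choice, and 750 ms is my starting guess.
3. Deliver one 250-ms pulse per jet for about 100 jets, totaling 25 s of light. A few long exposures give noisier maps. Measure irradiance at the dish, aiming for about 1.1 W/cm².
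4. Leave about 45 s between jets, and watch for habituation even then.
5. Give controls the same jets and light, with each pulse ending just as the jet starts. This also matches slow shifts in behavioral state, which light alone would miss.
6. Check on video that both groups flinch equally often, since tadpoles can see the flash.
7. Register the stacks to your reference brain. For each region and tadpole, calculate the red/green ratio, R, and report log2(R / median control R).

Your expected regions should rank near the top. If they are faint and erratic, reconsider the delay before turning up the LED. If light disrupts the behavior, or flinches are poorly locked to the jet, consider pERK staining.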